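Microbiologists let Campylobacter settle in a tube to find out whether its flagella are in order. Cells without flagella stay suspended, which makes the test look trustworthy. But partly impaired cells can sink just like healthy ones in saline, possibly because they still have adhesion to spare.

Now take yeast engineered to grow only if they splice a particular RNA. With an easily spliced version, normal and mutant strains both grow, because a little product meets the cell's needs. Make splicing hard enough and only the normal strain grows. In each field, passing an easy test says little about how much was lost.

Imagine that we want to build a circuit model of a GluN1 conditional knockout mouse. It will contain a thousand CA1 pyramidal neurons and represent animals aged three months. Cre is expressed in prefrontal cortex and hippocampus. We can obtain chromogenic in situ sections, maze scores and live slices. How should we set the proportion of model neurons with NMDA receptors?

The two convenient sources are both easy tests. A packed layer can look dark, as the tube can look cleared, probably because the positive cells mask the rest. A mouse may solve a maze, as yeast form a colony, with only part of its normal resources. Either would give our model too many receptors. And simply making the test harder won't help us, because we need a count of cells.

Where Cre is active, almost normal staining and behaviour are compatible with roughly half the neurons having no NMDA current. So use the slices, and don't assume that half is our number. Hold each cell near −77 mV in magnesium-free solution with 15 µM glycine and GABA blockers. Once you see clear spontaneous events, add 20 µM NBQX. Call the cell positive if slow events persist and 50 µM D-AP5 abolishes them. Sample several mutants and floxed controls, and give the model the measured proportion with its uncertainty.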